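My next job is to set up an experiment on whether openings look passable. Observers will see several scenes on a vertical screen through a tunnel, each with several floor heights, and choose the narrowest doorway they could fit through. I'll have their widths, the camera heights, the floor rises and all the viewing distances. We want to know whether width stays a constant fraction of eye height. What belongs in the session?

Subtracting floor rise from camera height needn't give the height people experience. In these displays, perceived eye level can lie far from the vanishing point, and it rises with the floor.

So after the widths, with posture unchanged, everyone will set a horizontal line to eye level six to ten times per scene and floor, half from above and half from below. Their subjective eye height is the mean setting's on-screen height above that doorway's base, times simulated doorway distance, divided by screen distance. I'll report width over both subjective and geometric height.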